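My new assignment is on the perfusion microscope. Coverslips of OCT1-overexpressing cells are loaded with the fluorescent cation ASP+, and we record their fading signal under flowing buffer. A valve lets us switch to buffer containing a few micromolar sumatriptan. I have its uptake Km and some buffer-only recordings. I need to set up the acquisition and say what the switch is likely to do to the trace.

Perfusion fixes the concentration outside, but the cells can still concentrate sumatriptan inside. I therefore cannot turn a small S/(Km + S) into a prediction of slightly faster fading. A second substrate can hold the probe in, roughly doubling what remains within two minutes, even far below its uptake Km. Unchanged ASP+ uptake would not exclude that either. Interference at the inner face is plausible, though unconfirmed.

I will switch solutions at the very start of washout, using separate, equally loaded coverslips for treatment and buffer. I want a time-zero frame, images every ten seconds for two minutes, and further readings at five and ten. After subtracting background and normalising to starting fluorescence, I will divide treated by buffer traces. A ratio climbing above one suggests inhibited exit, so I must not dismiss it as a valve fault.

The twofold figure belongs to dobutamine, and ASP+ may respond differently or not at all. I will check empty-vector cells, control for bleaching, and measure both compounds in cell extracts.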